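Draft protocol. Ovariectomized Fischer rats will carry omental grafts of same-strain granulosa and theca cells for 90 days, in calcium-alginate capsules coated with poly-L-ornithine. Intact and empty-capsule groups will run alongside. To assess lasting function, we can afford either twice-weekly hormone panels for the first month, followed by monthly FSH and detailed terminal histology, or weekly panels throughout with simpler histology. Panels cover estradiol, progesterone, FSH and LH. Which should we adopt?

Comments. The first schedule stops observing the product once it has settled, and relies on proxies thereafter. That works only if nothing slow is happening to the device. An implanted material may go on changing long after the cells have adapted, reducing a secretion in ways that the proxies don't register.

In these grafts, estradiol can turn downward at about day 40-60, after the first schedule has stopped measuring it. FSH and LH can remain suppressed and progesterone steady, while histology shows intact capsules, live cells and minimal fibrosis. You could certify a fading graft as stable. The decline isn't universal: uncoated subcutaneous beads can hold estradiol for 12 weeks, and the disagreement between labs is unexplained. Only the second schedule will reveal which course yours take.

1. Adopt weekly panels, without thinning them during days 60-90.
2. Fit each rat's estradiol slope after day 40, and compare it with the progesterone trend.
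3. Keep a von Kossa stain in the simpler histology, on early and late explants.
4. If estradiol drops by itself, put the gel ahead of luteinization as an explanation, treating calcification as possible but unproven.
5. In that event, compare calcium with strontium crosslinking in the next cohort. Strontium appears to prevent both deposits and decline, but that needs confirmation.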